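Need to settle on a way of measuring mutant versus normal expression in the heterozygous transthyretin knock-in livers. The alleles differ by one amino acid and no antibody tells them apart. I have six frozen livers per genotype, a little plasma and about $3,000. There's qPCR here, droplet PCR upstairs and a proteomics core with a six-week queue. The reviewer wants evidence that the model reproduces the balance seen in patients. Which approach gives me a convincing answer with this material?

I'd use allele-specific droplet PCR on liver RNA and targeted mass spectrometry on plasma, booking the core today. Patient ratios mostly describe circulating protein, and unstable variants can be poorly secreted despite equal transcription, so RNA alone may not satisfy the reviewer.

For droplet PCR, use one primer pair with competing FAM and HEX probes over the substitution. Run DNase-treated RNA from all six heterozygotes in duplicate, with wild-type and no-RT controls, plus homozygous mutant if available. Ttr is extremely abundant, so try cDNA dilutions from 1:100 to 1:10,000. Allow about $700.

Heterozygous genomic DNA provides a 50:50 standard if the amplicon sits within one exon, but check it first unless homozygotes are known to lack the normal sequence. Targeting can leave a duplicated normal copy that Southerns and sequencing miss. Run restriction-digested DNA alongside wild type, with a reference gene. Expect two copies at 1:1. Three at 2:1 normal to mutant means the allele needs mapping before you claim it matches patients.

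Ask the core for parallel reaction monitoring with heavy-labelled standards for both peptides, since they ionise differently. About 5 to 10 microlitres of plasma per mouse should suffice. Have them confirm that digestion gives a usable peptide spanning the substitution, then order the standards immediately, as synthesis takes weeks. Get a quote, because this could take the remaining budget.

If it's too expensive, intact mass analysis of immunoprecipitated transthyretin is a good alternative, provided the mass shift is resolvable from oxidation and cysteine adducts. Your antibody needn't distinguish the alleles for that.

Report each animal's mutant fraction and the group's confidence interval against published plasma values for the same variant, which may be below 50%.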